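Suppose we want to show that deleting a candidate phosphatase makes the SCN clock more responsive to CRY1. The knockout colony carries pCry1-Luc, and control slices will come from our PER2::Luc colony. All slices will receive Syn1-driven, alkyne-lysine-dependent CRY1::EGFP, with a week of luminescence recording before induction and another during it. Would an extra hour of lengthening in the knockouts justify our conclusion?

No. Let R be the mean period change on induction, less the change with vehicle. The planned contrast is R(knockout, pCry1-Luc) − R(wild type, PER2::Luc). Adding and subtracting the missing group splits it into

[R(knockout, pCry1-Luc) − R(wild type, pCry1-Luc)] + [R(wild type, pCry1-Luc) − R(wild type, PER2::Luc)].

Only the first bracket concerns the phosphatase. The second can reach about an hour by itself: 1 mM alkyne-lysine lengthens pCry1-Luc by about that much without shifting PER2::Luc. The reporter, genetic background and CRY1 expression are all candidate explanations. Subtracting baselines does not help, since the responses themselves differ.

To estimate the second bracket, record wild types of both lines side by side, using one virus batch, at vehicle, 1 mM and 10 mM. Prepare additional slices at the top dose to cover damped rhythms. Read EGFP at one fixed interval after induction, since it rises over days, and compare responses at similar signal.

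The claim itself needs the first bracket. Use wild-type pCry1-Luc littermates as the controls, keep 1 mM, and test the knockout against them.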